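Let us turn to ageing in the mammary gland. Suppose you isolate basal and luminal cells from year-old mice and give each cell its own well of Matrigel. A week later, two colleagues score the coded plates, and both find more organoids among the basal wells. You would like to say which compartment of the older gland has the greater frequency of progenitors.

Your colleagues agree, but they share a limitation: neither can count a clone too small to see. Luminal progenitors tend to make smaller clones, and inspection can miss roughly half. A difference in growth then passes for a difference in number.

So ask each well whether it holds cells that can form colonies. Keep the cultures alive, release them with dispase, dissociate with trypsin, and move each into a separate dish. Above all, do this for the wells that look empty, and plate their entire contents. Only large clones need diluting.

Supply irradiated feeders, serum, EGF, 10 µM Y-27632 and 5% oxygen, then count epithelial colonies six or seven days later. The share of original wells giving any colony is your frequency. Colonies divided by the fraction plated is each clone's output. Present these as two findings.

Please do not simply double your luminal count. That rough factor rests on one culture system, and your old mice may differ. Remember, too, that culture can awaken latent potential, so assay freshly sorted cells if you care about pre-existing activity.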